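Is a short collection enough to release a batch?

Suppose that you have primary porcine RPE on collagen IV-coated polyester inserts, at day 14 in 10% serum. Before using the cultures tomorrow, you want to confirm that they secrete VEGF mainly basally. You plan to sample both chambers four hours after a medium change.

Yes, go ahead. The ratio becomes a poor guide to membrane polarity in day-28 porcine cultures, where laminin reads about even and poly-D-lysine reads reversed despite basolateral bestrophin-1. Your cells are two weeks old, an age at which four hours does reveal basal bias on collagen IV. You are also asking about secretion, which VEGF measures directly.

Multiply each chamber's concentration by its volume, then divide the basal amount by the apical amount. Release the batch if replicate inserts give ratios consistently above one.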